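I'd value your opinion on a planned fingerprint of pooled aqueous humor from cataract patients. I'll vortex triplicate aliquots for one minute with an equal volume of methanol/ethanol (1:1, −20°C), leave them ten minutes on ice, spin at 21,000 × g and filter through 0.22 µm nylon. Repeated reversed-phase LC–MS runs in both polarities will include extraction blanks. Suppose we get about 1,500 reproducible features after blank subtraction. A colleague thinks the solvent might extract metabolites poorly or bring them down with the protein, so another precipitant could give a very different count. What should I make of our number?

Your colleague's concern would carry more weight for plasma, where one volume of solvent leaves appreciable protein behind and a bulky pellet can take bound metabolites with it. Aqueous humor from cataract patients has roughly a few tenths of a milligram of protein per millilitre, over a hundredfold less. Its metabolites are already dissolved, and most will stay soluble in 50% alcohol. For the count to change greatly, that tiny pellet would have to remove hundreds of features almost completely, which is unlikely. A stronger precipitant might recover some additional lipids, but it could also lose polar compounds or dilute weak signals.

I would also ask what your blanks really cancel. Taken through the same tubes and nylon filters, they account for solvent contaminants and leachables. They lack the sample's salt, however, so salt clusters can survive subtraction and look reproducible. These should mostly sit near the solvent front, where you can recognise them. Together with isotopes, adducts and compounds seen in both polarities, they make the feature count larger than the metabolite count without spoiling the fingerprint.

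Blanks cannot reveal losses either, and nylon can adsorb some acidic or hydrophobic compounds equally in every replicate. Having 50% alcohol present weakens hydrophobic binding, so I would expect selective losses, too few to change the overall picture.

I would take your 1,500 features as good evidence that this simple preparation gives a rich, repeatable fingerprint of the pool under reversed-phase conditions. Another sensible precipitant would probably change some of the features and leave the total broadly similar, so you need a solvent comparison only if you want to claim that yours is optimal or are pursuing a particular lipid class. Keep the protocol and report the number as reproducible features, bearing in mind that they probably represent, very roughly, a few hundred compounds.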